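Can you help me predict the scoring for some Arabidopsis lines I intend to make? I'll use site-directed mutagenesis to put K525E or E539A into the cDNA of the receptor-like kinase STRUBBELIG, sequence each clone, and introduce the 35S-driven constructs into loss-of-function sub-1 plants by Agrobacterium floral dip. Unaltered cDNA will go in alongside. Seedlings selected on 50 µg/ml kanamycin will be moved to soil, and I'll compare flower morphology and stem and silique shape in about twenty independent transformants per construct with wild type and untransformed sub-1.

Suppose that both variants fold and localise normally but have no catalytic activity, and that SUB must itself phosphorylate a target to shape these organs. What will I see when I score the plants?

If SUB must phosphorylate a target itself, I need each transgene to restore that reaction, and normal folding and localisation won't be enough.

Could 35S expression compensate for the defect? As a rough estimate, it might supply ten to a hundred times the usual transcript, probably with a smaller increase in protein. A variant retaining a few percent of its activity could then approach normal output. But these variants are assumed to have none, so even a hundredfold excess gives no phosphorylation. Recruiting a partner kinase wouldn't satisfy the stated requirement either, and sub-1 supplies no functional SUB to help.

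I also wonder whether silencing or insertion position could mimic failure. Even if only roughly half the transformants express enough protein, I get about ten informative lines per construct, and the chance of all twenty missing is about one in a million. The unaltered cDNA will show the actual rescue rate.

So, on your assumptions, I expect essentially all K525E and E539A transformants to resemble untransformed sub-1, with abnormal flowers and twisted petals, twisted stems and twisted siliques. Many, probably most, plants carrying unaltered cDNA should look wild type or nearly so, with some partial or failed rescues. If either inactive variant instead rescued across independent lines, I would conclude that SUB's own catalytic activity is not essential for shaping these organs.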